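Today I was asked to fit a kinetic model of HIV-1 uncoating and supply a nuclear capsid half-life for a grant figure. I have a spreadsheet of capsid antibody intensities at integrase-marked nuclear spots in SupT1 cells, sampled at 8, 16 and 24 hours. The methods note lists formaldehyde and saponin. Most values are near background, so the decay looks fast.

I cannot fit these yet, because I would be treating concealment by CPSF6 as uncoating. I need fresh cells given 15 µM PF74 for two hours, then formaldehyde, then 10 minutes of ice-cold methanol. HeLa would need only one of the two treatments, but SupT1 needs both, which I will confirm here. I will trim the pulse as far as staining allows and check spot numbers against DMSO, given conflicting accounts of disappearance. Even then, brightness cannot give capsid lifetime. Since PF74 can open and displace capsids, my integrity, DNA exposure and location data must come from undrugged cells.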